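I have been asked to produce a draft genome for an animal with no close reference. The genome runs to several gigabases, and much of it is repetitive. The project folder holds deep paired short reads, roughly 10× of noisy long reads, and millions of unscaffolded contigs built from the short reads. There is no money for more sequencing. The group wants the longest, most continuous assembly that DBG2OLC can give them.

What are the contigs for? They are anchors for finding overlaps between long reads, so I need trustworthy ones. Very deep contigs are probably collapsed repeats that would link unrelated reads. Shallow ones are often errors, and tiny ones have few informative k-mers.

My first job, then, is to plot depth against length and see where the long contigs cluster. That is single-copy depth, which I cannot take from nominal coverage. I will keep contigs over 300 bp at about 0.5 to 1.5 times that depth, trying a lower floor if the animal is heterozygous. Losing most contigs and perhaps two fifths of their bases should not stop me. The long reads can bring that sequence back, and the assembly may end up longer and less fragmented.

The evidence for this is narrow, so I will also run the unfiltered set with identical settings, using `LD 0` for both, and compare N50 and total length together. After consensus with the matching contigs and short-read polishing, I will check BUSCO and read mapping, since misjoins and duplication can flatter both numbers.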